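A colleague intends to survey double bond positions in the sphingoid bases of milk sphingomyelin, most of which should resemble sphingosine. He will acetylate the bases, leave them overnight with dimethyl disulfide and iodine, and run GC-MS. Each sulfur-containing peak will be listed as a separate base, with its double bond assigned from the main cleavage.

The plan needs revising because acetylated sphingosine is a trans allylic acetate. In some monounsaturated fatty chains, that grouping is almost untouched after a day at room temperature and gives mostly two isomeric mono(methylthio) thioethers after four. Sphingoid bases have a neighbouring nitrogen and may behave differently, but he risks missing a base or listing it twice.

He should first treat acetylated authentic sphingosine with 0.1 mL dimethyl disulfide and 0.025 mL iodine in ether (60 mg/mL) for four days at room temperature. After a thiosulfate quench and extraction, he should analyse it without hydrolysis. A main product 94 mass units above the parent is the normal adduct, which marks the bond. Products 12 below or 82 above are the thioethers or tris(methylthio) compounds, which reveal only the three-carbon allylic unit.

In that event he needs the oxygen position from a separate portion, since the bond joins the unit's two unoxygenated carbons. Hydrogenation over Adams' catalyst in ethanol for 10 hours at room temperature works for fatty chains and is worth trying here. I recommend running the standard first and reserving two thirds of the milk sample for hydrogenation.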